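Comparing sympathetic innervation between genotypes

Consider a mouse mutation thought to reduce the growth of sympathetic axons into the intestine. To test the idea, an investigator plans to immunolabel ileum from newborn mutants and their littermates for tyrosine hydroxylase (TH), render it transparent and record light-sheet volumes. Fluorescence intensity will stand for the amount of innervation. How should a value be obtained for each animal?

First establish which layers are present. Such specimens can appear whole despite lacking a portion of outer wall with its myenteric plexus, and their incoming axon bundles are intensely fluorescent. Both findings derive from inspecting images, and their numerical consequences remain undetermined.

For every specimen, reconstruct the autofluorescent surface in three dimensions and search it for exposed submucosal plexus. Confine measurement to areas retaining both plexuses in full, excluding incoming bundles, mucosa and luminal contents. Compare mutants with littermates using total TH intensity in the accepted wall divided by its volume.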